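How closely must a real positive resemble the textbook picture? A bead attached to a rotary molecular motor ought to trace a circle, but many trace blobs while turning perfectly well. Keeping only the circles discards these motors and can lower the estimated speed, possibly because wide orbits add drag.

Similarly, an antibody against the motif phosphorylated by the kinase Akt ought to bind only that motif, but it accepts incomplete versions too. An investigator who considers only full matches misses sites that contribute to the band. Each rule describes the clearest cases and excludes others.

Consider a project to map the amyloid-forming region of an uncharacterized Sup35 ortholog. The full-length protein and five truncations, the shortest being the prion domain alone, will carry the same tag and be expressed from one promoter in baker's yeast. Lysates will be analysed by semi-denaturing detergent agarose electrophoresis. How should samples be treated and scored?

These constructs have no established appearance, so any criterion must be imported, and it will erase whichever true cases differ from its source. The counterpart of the circle or the full motif is the familiar prion pattern, an unheated smear that boils down to monomer. A truncation forming tougher polymers would fail, and the deleted region would wrongly be declared necessary for amyloid.

Unfamiliar prion domains can form amyloids that dissolve only partly on boiling. An isolated domain may even require boiling to enter the gel when a longer construct does not, probably because its assemblies are larger. The evidence is limited to one ortholog.

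Therefore test all six constructs both ways. Clear at 1,600 g for 10 minutes, add buffer to 1% SDS and 50 mM DTT, and give aliquots 7 minutes at room temperature or in boiling water. Run them on 1.8% agarose with 0.1% SDS, beside soluble and heat-sensitive amyloid controls. Score a polymer smear in either lane as evidence of amyloid, regardless of collapse, and support it with thioflavin T before drawing the map.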